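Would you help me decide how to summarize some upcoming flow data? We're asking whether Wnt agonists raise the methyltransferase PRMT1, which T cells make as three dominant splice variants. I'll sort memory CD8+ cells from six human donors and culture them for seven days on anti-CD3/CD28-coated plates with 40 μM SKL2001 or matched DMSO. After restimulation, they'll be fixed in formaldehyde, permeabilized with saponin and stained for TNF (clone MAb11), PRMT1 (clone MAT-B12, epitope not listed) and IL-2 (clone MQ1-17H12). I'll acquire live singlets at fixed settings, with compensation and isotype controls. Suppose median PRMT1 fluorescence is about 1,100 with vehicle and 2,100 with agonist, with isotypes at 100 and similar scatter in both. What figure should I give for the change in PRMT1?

The detector reports antibody bound to accessible PRMT1, plus autofluorescence and nonspecific binding. Taking the isotype as an estimate of the last two, I get specific signals of 1,000 with vehicle and 2,000 with agonist. The raw ratio of 1.9 is slightly compressed by that background.

If PRMT1 had not risen at all, what could supply the extra 1,000 units? Drug fluorescence or stickier cells should raise the treated isotype too, yet both sit at 100. Larger cells contain more protein, but a doubling in volume would be hard to reconcile with similar scatter. Neither explanation comes close.

The unlisted epitope makes me wonder about splicing, because an antibody that saw only one variant could report a switch between variants as an increase. However, the main PRMT1 variants differ in short N-terminal segments and share the great majority of their sequence, so a common epitope is more likely. To explain the whole result, the antibody would have to be variant-specific, and that variant would also have to double its share while the others fell enough to keep the total constant. Nothing here points to either condition. I can't strictly exclude the combination, but it isn't a reason to withhold the number. A blot with an antibody against the shared core would address it if you later need a claim about particular variants.

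I would report about a 2.0-fold increase, or 100%, in background-subtracted PRMT1 median fluorescence, calculated as (2,100 − 100)/(1,100 − 100). Work out that ratio within each donor, then show the six paired values with their geometric mean and confidence interval. The reasonable reading is that SKL2001 roughly doubles PRMT1 per cell in these restimulated memory CD8+ cells, as measured by MAT-B12 staining.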